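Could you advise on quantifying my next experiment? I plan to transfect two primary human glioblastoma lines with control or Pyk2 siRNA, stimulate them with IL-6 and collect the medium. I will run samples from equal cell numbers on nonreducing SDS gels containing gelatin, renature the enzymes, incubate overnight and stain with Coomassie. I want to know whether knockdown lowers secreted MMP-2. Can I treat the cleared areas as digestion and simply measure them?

Yes, you can. Missing gelatin becomes misleading when cells sit on a thin fluorescent coating: in some primary human glioblastoma lines, Pyk2 siRNA makes them rip it, and the holes get counted as digestion. Your gelatin is cast inside a polyacrylamide gel and meets only proteins separated by electrophoresis, so no cell is there to pull on it.

Run ordinary zymogram densitometry. Keep loading within the linear range, subtract the local background, and compare the MMP-2 bands from control and knockdown samples on the same gel, separately for each line.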